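Why would a good reagent look useless? I have been reading about morpholinos, which make cells skip a chosen piece of RNA. In flat cultures they peak within days, but in mature lab-grown retina their effect climbs for weeks, possibly through slow entry and RNA turnover. Measuring early misses it, and raising the dose soon becomes toxic.

What I take from this is that a sampling time carried over from a faster system understates what a slower one can do.

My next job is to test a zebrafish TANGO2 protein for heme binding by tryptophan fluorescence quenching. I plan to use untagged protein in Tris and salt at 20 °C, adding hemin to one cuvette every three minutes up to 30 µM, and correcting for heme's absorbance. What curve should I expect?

Those three minutes are also inherited from faster systems. If my protein behaves like the retina, each reading will come before much has happened, and adding more hemin will be my version of raising the dose. I could get a nearly flat curve and call it no binding, or a drifting one and fit a meaningless affinity.

That is only a suspicion for a fish protein measured by fluorescence. Still, a bacterial homolog can take over four hours to develop its Soret absorbance peak with ferric hemin. Dithiothreitol makes that peak rise earlier and higher, for reasons that aren't settled, and nothing about retinas would have told me so.

Before titrating, I will follow absorbance in mixtures of 10 µM protein and 10 µM hemin, with and without 5 mM fresh dithiothreitol. They will stay dark at 20 °C for six hours, with hourly scans and matching hemin-only and protein-only controls to subtract. If a peak grows near 412 nm, I will do the quenching series in separate tubes under the better condition, giving each the time needed to reach the plateau.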